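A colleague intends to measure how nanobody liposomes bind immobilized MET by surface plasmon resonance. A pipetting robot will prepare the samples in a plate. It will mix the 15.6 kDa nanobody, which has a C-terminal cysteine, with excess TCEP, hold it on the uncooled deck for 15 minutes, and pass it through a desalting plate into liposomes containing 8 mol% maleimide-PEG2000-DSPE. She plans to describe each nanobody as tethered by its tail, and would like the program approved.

The holding step needs changing. The plan assumes that TCEP frees only the terminal cysteine, which would give one PEG-lipid per protein and an SDS-PAGE band near 18.5 kDa. Yet a quarter of an hour at room temperature, followed by this much maleimide, can produce a band near 25 kDa, separate from the dimer near 30 kDa. Most likely the buried disulfide also opens and its cysteines collect more lipid. This rests on gels of just one anti-MET nanobody, judged by eye, and the consequence for binding is unknown. A sensorgram will not show how the protein is attached.

I recommend these steps.

1. Above all, soften the reduction. Use a 200-fold molar excess of TCEP for 5 minutes at room temperature, then desalt. If the robot needs 15 minutes, keep the plate on ice. Either choice weakens the heavy band and leaves coupling efficient at 8 mol% maleimide.

2. Formulate with 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE. The pattern then looks nearer to single attachment, though that does not establish what fraction has one anchor. Avoid 1 or 2 mol%, which leaves most of the protein uncoupled at 64 µM. Even 4 mol% loses efficiency at the highest loadings.

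3. Couple one gently reduced portion and one given the original treatment to the same liposome batch. Run both on a gel next to free nanobody. Do not count lipids from band position, since PEG conjugates can migrate oddly.

4. Let that gel settle the program. If neither lane has an unexpectedly heavy conjugate, her routine can stand. If it makes up the same share in both, try gentler reduction still and investigate abnormal migration or maleimide reacting with amines. If its share rises with the original treatment, program the gentlest reduction that still couples well.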